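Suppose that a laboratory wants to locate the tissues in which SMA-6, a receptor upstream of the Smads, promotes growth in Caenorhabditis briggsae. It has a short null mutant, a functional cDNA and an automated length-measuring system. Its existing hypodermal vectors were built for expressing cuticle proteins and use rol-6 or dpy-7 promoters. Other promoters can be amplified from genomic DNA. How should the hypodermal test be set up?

Begin by comparing what the vectors were designed to deliver with what is now required. Cuticle is made episodically, whereas a signal may have to be received over long stretches. When periodic production serves a sustained need, a cell can express a transgene and still behave as a mutant.

Here the receptor might become scarce between rounds of collagen synthesis, leaving the animals short and the hypodermis wrongly excluded. In C. elegans, collagen promoters can give just such a negative with the Smad SMA-3, while elt-3 gives partial rescue. Timing is only a suggested cause, and laboratories have not all had the same result. For a receptor in another species, it is a possibility to be checked.

The laboratory should therefore amplify the briggsae elt-3 promoter, confirm hypodermal activity, and use it as the first driver. The same cDNA under the native promoter defines attainable rescue, and a collagen-promoter version tests whether the choice matters here. Several lines of each should be founded from fluorescent larvae and measured against non-transgenic siblings once all are laying.

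A construct that yields no gain should then be co-injected with pharyngeal sma-6 constructs, ideally covering both muscle and marginal cells. If the mixture outperforms the pharyngeal constructs alone, the hypodermis should be retained as a likely site of action.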